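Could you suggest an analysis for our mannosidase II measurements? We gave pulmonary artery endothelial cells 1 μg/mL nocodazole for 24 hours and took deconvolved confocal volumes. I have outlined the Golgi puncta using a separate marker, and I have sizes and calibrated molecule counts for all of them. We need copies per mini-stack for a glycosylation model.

Count the stacks inside your puncta first. Roughly half may be stable doublets, which would make a per-punctum average about 50% too large.

Divide each punctum's length by the single-stack length, initially 0.6 μm, and round to the nearest integer, with a minimum of one. For each cell, give your model the summed molecules divided by the sum of those integers.

Doublets are not a consistent finding between labs, so report your own fraction, check that they are twice as bright, and confirm a few by electron microscopy.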